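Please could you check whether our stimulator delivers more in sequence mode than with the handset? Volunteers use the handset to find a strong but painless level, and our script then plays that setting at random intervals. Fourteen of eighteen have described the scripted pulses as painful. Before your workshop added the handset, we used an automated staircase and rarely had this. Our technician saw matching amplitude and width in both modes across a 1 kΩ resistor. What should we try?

The stimulator is probably delivering the same in both modes, given your technician's result. The likeliest cause is the change in calibration: a pulse you control and anticipate probably feels weaker than one that arrives unpredictably, so volunteers choose a setting that hurts once the script takes over. "Strong but painless" leaves little margin, so even a small overshoot can make most pulses painful. Your old staircase probably avoided this because the computer delivered the pulses.

I'd go back to the staircase, using the task's random intervals. If you prefer the handset, use it to find a starting point, then play ten scripted pulses. If any hurts, drop the current by about 10% and repeat until all ten are painless. Keep this check even if you ask volunteers to aim a little lower, since that alone may not be enough.

To confirm the cause, give four or five volunteers the same setting in three ways, in counterbalanced blocks: self-triggered by handset, triggered unpredictably by an experimenter using the handset out of sight, and scripted. Start below their chosen level and have them rate each pulse.

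- If both unpredictable conditions feel stronger, control and predictability explain it, and the new calibration should fix it.

- If only the scripted pulses feel stronger, check what the resistor test could have missed. Capture a whole trial on the oscilloscope and compare pulse count, spacing and polarity, since a double trigger or short train hurts more at identical amplitude and width. Repeat with a skin-like dummy load, such as 1 kΩ in series with 20 kΩ and 20 nF in parallel, because 1 kΩ alone won't reveal differences in voltage limit. Pause volunteer testing if the traces differ, and send them to the workshop with the script.

- If all three feel alike but pain builds during the task, suspect sensitisation or changing electrode contact. Lengthen the shortest intervals, let the electrodes settle for five to ten minutes before calibrating, and recheck the level between blocks.

Use scripted pulses for any rechecks, because repeating the handset adjustment repeats the bias. Volunteers may turn the current up as though habituating while the task pulses grow more painful, so track current and ratings by block, and reduce the current if both climb.

Flag the eighteen existing sessions in your analysis, and if your approval covers only painless stimulation, tell your ethics committee what happened and how you've changed the procedure.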